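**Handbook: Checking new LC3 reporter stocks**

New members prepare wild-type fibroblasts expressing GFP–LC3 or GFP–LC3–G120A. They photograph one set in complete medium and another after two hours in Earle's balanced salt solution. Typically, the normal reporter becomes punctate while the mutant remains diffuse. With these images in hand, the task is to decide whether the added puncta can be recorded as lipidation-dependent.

The stimulus here is plain starvation, for which the need for LC3 lipidation is well established. With an unfamiliar stimulus, endogenous lipidated LC3 might conceal recruitment of G120A, and both reporters would need testing in ATG5 knockouts. Starvation gives no such hidden recruitment to uncover, so wild-type cells suffice.

1. Select cells with similar, modest fluorescence, because heavy expression can produce aggregates with either construct.
2. Count puncta on coded images with one threshold, so that expectations cannot influence scoring.
3. Subtract each reporter's fed count per cell from its starved count, because some spots exist before nutrients are withdrawn.
4. Repeat on separate days and compare the daily means, since cells sharing a dish are not independent replicates.
5. Record an increase restricted to normal GFP–LC3 as lipidation-dependent, since it matches the known mechanism. If G120A also rises, check aggregation and plasmid identity before using the stock.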